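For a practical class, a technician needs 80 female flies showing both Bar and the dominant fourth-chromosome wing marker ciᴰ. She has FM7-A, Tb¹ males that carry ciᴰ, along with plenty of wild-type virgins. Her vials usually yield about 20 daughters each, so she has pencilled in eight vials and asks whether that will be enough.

The telling detail is that the fathers carry FM7-A, an X;4 translocation, together with a marked fourth.

**Question 1. What is each father's other fourth chromosome?**

It is Ts(4), the unmarked piece carrying the balancer's rDNA and indispensable X tip. Males with only the Bar, Tubby piece die, so balancer males cannot be homozygous for any other fourth, even a harmless one.

**Question 2. Will half the daughters show ciᴰ?**

Probably fewer will, because those daughters normally lack Ts(4) and survive less well. Their fraction is p = tv/(tv + 1 − t), where t is the marker's share of daughter-producing sperm and v is their relative survival. Guessing one half for each gives one third, which means 240 daughters, or twelve vials.

**Question 3. Can she rely on twelve?**

She cannot, because v is approximate and t has not been measured. Ts(4) might pair with the Y through its rDNA and pass mostly to daughters. She should run a small cross, tally each sex separately, and rear 80/L daughters, where L is the lower confidence limit for p.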